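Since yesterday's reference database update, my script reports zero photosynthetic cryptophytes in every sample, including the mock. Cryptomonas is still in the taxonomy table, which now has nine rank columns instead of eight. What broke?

Most likely your script selects a rank by position or by a hard-coded name, and the extra column shifted it. PR2 version 5 made this change, adding Subdivision after Division.

1. Print a full Cryptomonas row and compare it with your filter, checking both the column and the spelling of Cryptophyceae.
2. If the headers are misaligned, supply all nine ranks (taxLevels in DADA2's assignTaxonomy): Domain, Supergroup, Division, Subdivision, Class, Order, Family, Genus, Species.
3. Filter by column name, and update any renamed taxa in your photosynthetic lookup list.

Rerun the mock first, then check other groups, which may have shifted too. Pin the database version and make the script stop whenever the mock lacks an expected taxon.

Separately, freshwater reads assigned to photosynthetic genera may include colourless cryptophytes, so label the restored total "photosynthetic" only if counts of chloroplast-bearing cells support it.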